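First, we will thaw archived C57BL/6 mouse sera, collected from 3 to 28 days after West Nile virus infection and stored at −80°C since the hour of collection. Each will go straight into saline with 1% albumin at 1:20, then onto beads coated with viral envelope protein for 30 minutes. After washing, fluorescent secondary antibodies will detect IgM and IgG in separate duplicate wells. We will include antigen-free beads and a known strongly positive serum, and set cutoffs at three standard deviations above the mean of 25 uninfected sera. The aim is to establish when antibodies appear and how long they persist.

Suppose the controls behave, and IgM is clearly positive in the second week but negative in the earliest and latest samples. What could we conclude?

A negative well means that little secondary antibody bound, which could reflect either scarce IgM or IgM that was hidden or outcompeted. Storage is an unlikely explanation, since antibodies keep well at −80°C. Nonspecific binding is also unlikely to explain your second-week signal, given the antigen-free beads and uninfected sera.

Prompt freezing does, however, preserve complement, and you have no heating step or chelator. Diluting 1:20 leaves five percent serum, carrying roughly 0.1 mM calcium and some magnesium, so you cannot assume that complement has stopped working. IgM bound to an antigen-coated surface is an excellent activator, and because the cascade is enzymatic, even modest activity can deposit many C4 and C3 fragments in 30 minutes. These attach covalently, survive washing and can obstruct the secondary antibody, though results differ between labs on whether this suppresses bead assay signals. Mouse classical pathway activity is relatively weak, so I am unsure how large the loss would be, but a partial loss could push low early or late signals below the cutoff while leaving the peak positive.

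Your controls would not expose this. Uninfected sera and blank beads have no specific signal to lose, and a strongly positive serum can lose much of its signal and still pass.

The late samples carry a second risk. By four weeks, abundant high-affinity IgG may occupy the envelope protein and exclude IgM. Separate detection wells don't prevent this, because both classes are still in each well. Real biology could also produce your pattern, since IgM normally rises and then wanes, which makes a falsely narrow window easy to believe.

You could confidently conclude that envelope-binding IgM is present in the second week, but not that it is absent earlier or gone later. Before assigning dates, retest aliquots across the time course with and without heating at 56°C for 30 minutes, treating the cutoff sera alike, and test the late heated samples after IgG depletion. If negatives turn positive, IgM spans a longer period than your first run suggested.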